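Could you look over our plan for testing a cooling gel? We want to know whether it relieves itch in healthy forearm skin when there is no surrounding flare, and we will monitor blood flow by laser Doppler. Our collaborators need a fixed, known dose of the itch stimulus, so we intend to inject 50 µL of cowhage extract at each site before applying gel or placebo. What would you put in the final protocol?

The customary choice for flare-free itch is cowhage, but that property is lost when you replace spicules with a needle. Expect a flare of ten or more square centimetres instead of about one, and extra pain. The likely reason is that injection engages deeper mechano-insensitive C-fibres. You would be testing your gel on the very condition you meant to exclude.

Keep the fixed dose and change the substance. Dissolve β-alanine to 8.9 mg/mL, or BAM8-22 to 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4, and inject 50 µL intracutaneously. Although BAM8-22 can liberate histamine, at this strength any reddening usually stays local. Avoid the much stronger solutions used for loading spicules.

Because these recommendations rest on limited data, validate them without gel first, as cooling itself alters perfusion. Include vehicle and histamine sites, image before injection and 1.5 and 3.5 minutes afterwards, and record itch and pain for 6 minutes. Move on to the gel once your stimulus itches and its larger dilated area stays near or below 1 cm².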